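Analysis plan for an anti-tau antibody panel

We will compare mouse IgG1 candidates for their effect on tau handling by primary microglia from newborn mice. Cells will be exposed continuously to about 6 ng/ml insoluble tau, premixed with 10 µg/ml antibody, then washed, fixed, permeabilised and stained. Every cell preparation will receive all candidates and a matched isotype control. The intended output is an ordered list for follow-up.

These images arise from cells that take in and degrade tau at the same time, so each records a balance and gives neither rate. In this system, active antibodies reduce staining to roughly one-third to two-thirds of control, whereas an antibody prevented from engaging Fcγ receptors can give about twice control. Ordering by brightness could therefore invert the list.

The measured quantity will be stained spot area per viable cell, using a non-mouse detection antibody against a distant tau epitope.

Before ranking, we will compare complexes with and without receptor blockade at the planned endpoint. Anti-CD16/CD32, at about 3 µg/ml, will be applied 1.5 hours ahead and included again with the complexes. Brightening under blockade will confirm that rewarding high signal would misrank receptor-dependent activity.

Within each preparation, the score will be 100 × (1 − candidate area/isotype area). Because an antibody that stops tau entering would also score well, we will report this as percentage net lowering of cellular tau staining. Candidates will be listed with the greatest lowering first.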